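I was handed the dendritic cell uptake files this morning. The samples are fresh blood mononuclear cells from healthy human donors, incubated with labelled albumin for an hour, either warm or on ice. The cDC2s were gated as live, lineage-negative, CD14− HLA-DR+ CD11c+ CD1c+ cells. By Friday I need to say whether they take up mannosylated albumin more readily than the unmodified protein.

Do I need a narrower gate? I would with mouse marrow grown in FLT3L, where antigen-hungry, poorly priming precursors can occupy half the cDC2 gate. There I would keep only cells negative for both CD115 and CX3CR1.

But these are uncultured human blood cells. No counterpart has been established in them, and borrowing that exclusion might remove cells I want. I will leave the gate alone, subtract each cold control's median fluorescence from its warm partner, account for dye labelling, and compare the proteins within each donor.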